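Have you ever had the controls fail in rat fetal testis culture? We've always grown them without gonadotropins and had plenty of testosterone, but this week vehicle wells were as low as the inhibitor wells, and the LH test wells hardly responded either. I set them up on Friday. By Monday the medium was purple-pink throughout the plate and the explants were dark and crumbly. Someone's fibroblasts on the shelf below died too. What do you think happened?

Your incubator most likely lost its CO2 over the weekend. Bicarbonate medium turns alkaline and purple-pink without it, which would explain both the dead explants and the fibroblasts. Leaving out gonadotropins is fine, since fetal rat testes make plenty of testosterone without them.

Check the cylinder, regulator, tubing and door seal, and ask whether anyone changed the tank on Monday. Measure CO2 independently, because a faulty sensor can still display 5%. Without an analyser, leave a dish of fresh medium there and another in a good incubator for a few hours. If only yours turns purple despite a good gas supply, have the sensor and valve checked.

The less likely culprits are drying and overheating. Low well volumes and an empty water pan point to evaporation, perhaps from a door left ajar. Heat alone wouldn't explain the colour, but check the log and put a thermometer inside.

Discard this run, including its hormone data, and warn the other users. Repeat your usual protocol with fresh, pre-equilibrated medium once the incubator has held 37°C and 5% CO2 overnight, or borrow space if you have timed pregnancies coming due. Set up early in the week so you can check the colour next morning, and assay the 24-hour vehicle medium to confirm that testosterone is back to normal.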